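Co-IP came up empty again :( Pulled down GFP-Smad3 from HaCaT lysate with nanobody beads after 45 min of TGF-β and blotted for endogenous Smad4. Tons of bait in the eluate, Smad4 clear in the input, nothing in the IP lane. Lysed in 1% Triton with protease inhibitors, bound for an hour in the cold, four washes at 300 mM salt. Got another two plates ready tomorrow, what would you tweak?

My first change would be adding phosphatase inhibitors. Smad4 binding depends on phosphorylation of the Smad3 C-terminal tail, which is easily lost in lysate with only protease inhibitors. I'd soften the washes at the same time. Here are the suspects in order.

1. The phosphates are coming off after lysis. Add PhosSTOP, or 20 mM NaF, 20 mM β-glycerophosphate and 1 mM orthovanadate, to the lysis and wash buffers. Vanadate alone won't protect phosphoserines. Rinse with ice-cold PBS and use the lysate fresh.
2. The washes are stripping Smad4. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% Triton and 10% glycerol. Keep the one-hour binding, then do three quick washes at 150 mM salt with 0.1% Triton.
3. The complex is staying in the pellet. Active Smads are largely nuclear at 45 minutes, so you may be extracting mostly inactive bait. Sonicate briefly or use Benzonase with 2 mM MgCl2 before clearing.
4. The stimulation is weak. Use a fresh TGF-β aliquot at 2 to 5 ng/mL, keeping your timing. Look for nuclear GFP accumulation before lysing.

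Put both plates in low serum tonight, then stimulate one and leave the other untreated, or give it 10 µM SB-431542 for a cleaner negative. Load most of the eluate beside 1 to 2% input, since only a small fraction of Smad4 will come down.

Blot input, pellet and IP for tail-phosphorylated Smad3, looking near 80 kDa for the fusion. No signal anywhere points to stimulation or phosphatases, signal mainly in the pellet points to extraction, and phosphorylated bait without Smad4 points to the washes or tag. You can reprobe your last membrane today for a head start.

Also check that GFP is on the N-terminus, because a C-terminal tag can impair tail phosphorylation and complex formation. If tomorrow is still blank, crosslink the next cells with 1 mM DSP in PBS for 30 minutes, quench with Tris and elute in reducing sample buffer.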